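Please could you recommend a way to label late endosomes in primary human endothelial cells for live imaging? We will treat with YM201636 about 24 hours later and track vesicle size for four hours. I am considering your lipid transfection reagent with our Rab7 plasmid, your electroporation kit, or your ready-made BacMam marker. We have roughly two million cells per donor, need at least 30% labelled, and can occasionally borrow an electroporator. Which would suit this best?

I'd choose the BacMam marker, in its Rab7a late endosome version. Primary endothelial cells generally tolerate it well, 30% labelling is realistic, and it uses few cells.

1. Seed cells in coated glass-bottom dishes to reach about 60 to 70% confluence at transduction.
2. Try 10, 30 and 50 particles per cell in complete medium overnight. Use the lowest dose that clears 30%, and check each donor.
3. At about 24 hours, take baseline images, then add YM201636, starting at 800 nM, alongside a matched DMSO control.
4. Image every 5 to 10 minutes at low illumination, with 37°C, CO2 and humidity maintained. Keep the drug present throughout, because its effect reverses on washout.

Measure dim to moderately bright cells, since excess Rab7 can itself enlarge and cluster endosomes. An unlabelled, drug-treated well viewed in phase will show whether labelling changes the response.

Electroporation is the best fallback if BacMam falls short or you need your own construct, such as a Rab7 mutant. It often exceeds 30%, but typically takes around half a million cells per cuvette, kills some, and ties you to borrowed equipment. Lipid transfection is my last choice, as it is often inefficient and toxic in these cells and can disturb the endosomes you want to measure. If you do use it, wash at least three times with complete medium before adding YM201636, which can precipitate with leftover transfection reagent.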